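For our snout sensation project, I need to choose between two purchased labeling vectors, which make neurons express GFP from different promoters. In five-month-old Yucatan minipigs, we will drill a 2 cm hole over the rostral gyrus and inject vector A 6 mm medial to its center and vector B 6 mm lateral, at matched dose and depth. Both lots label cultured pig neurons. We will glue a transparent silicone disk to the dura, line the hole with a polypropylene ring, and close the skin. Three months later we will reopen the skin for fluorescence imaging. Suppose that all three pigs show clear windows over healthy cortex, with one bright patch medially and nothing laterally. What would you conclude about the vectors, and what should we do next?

The easy reading is that promoter A works in pig cortex and B does not. However, A always goes medially and B laterally, so anything that hides or prevents labeling at the lateral position would produce this picture in all three animals.

A dead lot is unlikely because both label cultured neurons, although culture does not guarantee expression in the brain. Clouding and tissue damage are ruled out by the clear windows and healthy cortex. A random missed injection would hardly fall on the same side three times.

A consistent anatomical difference survives those checks. Pig cortex is folded, and sites 12 mm apart need not both lie on a gyral crown. At the same depth, the lateral injection could enter a sulcus or label a buried bank, where surface imaging would miss even strong expression.

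There is also the question of whether the window still covers the same cortex. I know that minipigs are still growing substantially between five and eight months. Your ring sits in bone and the disk is attached to dura, so neither is anchored to the cortex. Each injection starts only 4 mm from the edge, less once the ring is fitted. A modest relative shift could therefore put B under bone while leaving a perfectly clear window. A much larger shift could even bring B into the medial half and hide A. That seems less likely, but both make GFP, so color cannot identify the patch.

I would be confident that at least one vector expresses for three months, probably A, but would not conclude that B failed. Its failure remains plausible, and these images cannot separate that from a hidden patch.

Before choosing, examine these same brains in serial sections extending well beyond the window and down the sulcal banks, locating both injection tracks and staining for GFP and a neuronal marker. If B labeled neurons out of view, compare the vectors in those sections. If its track ends in healthy gray matter with little labeling while A's is surrounded by green neurons, choose A.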